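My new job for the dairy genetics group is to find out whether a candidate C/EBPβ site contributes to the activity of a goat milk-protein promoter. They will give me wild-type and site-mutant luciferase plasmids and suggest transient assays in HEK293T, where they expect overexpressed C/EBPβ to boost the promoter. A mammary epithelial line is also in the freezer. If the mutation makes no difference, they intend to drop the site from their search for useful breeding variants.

Dropping the site is a big decision to hang on one line. A real activating site can be nearly invisible in some cells: mutating the C/EBPβ one in HPV18 or HPV33 lowers reporter activity about fourfold in HeLa and hardly at all in C33A, possibly for want of the chromatin remodellers BRM and BRG1. I can't assume that a goat promoter will do the same, or that HEK293T is a poor host. Even the viral result varies among laboratories. I need to see what our own cells do.

The expected boost from overexpression won't settle it. The activating LAP form of C/EBPβ stimulates the HPV33 promoter in C33A, the very cells in which the activating site barely shows. Seeing an effect at some other site wouldn't settle it either, since C33A still reveals a repressive HPV33 site.

Here is the order of work.

1. I'll thaw the mammary line as my second cell type. Ideally, mutating a known activating C/EBPβ site should lower activity in it, so I'll ask around for such a mutant and its wild-type partner to include as a positive control.
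2. I'll transfect the goat pair and the control pair into both lines in parallel, with a Renilla normaliser and no added C/EBPβ. The mammary cells will get whatever hormones they need to run this promoter.
3. I'll do that three times, on separate days.
4. I'll divide normalised mutant activity by normalised wild-type activity within each line and day. Comparing raw light between lines would mostly tell me about transfection and overall promoter strength.
5. Only then will I estimate the effect and use its day-to-day scatter to set replicates.

If the mutation lowers activity in HEK293T, I'll stay there and plan around the drop I see. If neither the goat pair nor the control shows a drop anywhere, I'll look for a better host. If the goat mutant falls only in mammary cells, I'll measure it there, report that its function depends on cell type, and keep the site on the group's list.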